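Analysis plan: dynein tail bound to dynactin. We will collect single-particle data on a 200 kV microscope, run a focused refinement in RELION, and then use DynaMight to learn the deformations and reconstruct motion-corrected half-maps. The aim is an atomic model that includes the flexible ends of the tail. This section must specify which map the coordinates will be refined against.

The customary choice would be the map with the better masked FSC. However, a related method, 3DFlex, sometimes produces spurious high-resolution correlation that is visible without a mask and hidden by a tight one. The source may be overfitted background noise, or it may be an edge or interpolation artifact outside the mask. DynaMight need not share this behaviour, so we will check each reconstruction.

We will plot unmasked and tightly masked half-map FSCs to Nyquist for the deformation-corrected and focused reconstructions of identical particles. We will record the onset of any plateau or rise unique to the unmasked deformation-corrected curve, and compare density at the tail ends.

If both unmasked curves are clean, we will use the better density. If only DynaMight shows the feature, we will borrow a 3DFlex procedure, without presuming that it improves the final coordinates. We will low-pass filter that map slightly coarser than the tail ends' local resolution, well away from the onset, and fit known or predicted structures into those regions only. All other building, and refinement of the complete model, will use the focused map.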